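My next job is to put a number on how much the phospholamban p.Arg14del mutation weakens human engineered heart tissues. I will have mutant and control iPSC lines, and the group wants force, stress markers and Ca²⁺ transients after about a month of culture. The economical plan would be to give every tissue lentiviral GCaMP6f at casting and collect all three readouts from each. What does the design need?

The sensor is the part I have to rethink. Weeks of GCaMP expression make these mutant tissues stronger and lower several of their metabolic and endoplasmic reticulum stress markers. If everything gets it, I will be measuring a partly treated disease. Giving it to the controls too won't cancel the error, because they don't share the gain in force.

So I need four groups: mutant and control, each with and without the sensor. I'll split each differentiation batch, start with eight tissues per arm, and repeat across independent batches, adjusting the numbers once I know my variability.

I'll read post deflection on one rig, with age, pacing rate and external Ca²⁺ matched. The deficit is 1 − R, where R is mean mutant force divided by mean control force in the untransduced tissues. Those tissues will supply the stress markers as well.

The transients will come from the sensor arms, and I'll describe them as Ca²⁺ handling during GCaMP expression. I'll order virus for only half the tissues.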